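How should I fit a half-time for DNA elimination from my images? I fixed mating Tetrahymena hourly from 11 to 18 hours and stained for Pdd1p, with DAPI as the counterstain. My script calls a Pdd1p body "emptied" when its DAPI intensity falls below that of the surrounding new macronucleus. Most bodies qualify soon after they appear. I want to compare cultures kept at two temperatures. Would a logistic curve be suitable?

Change the scoring before fitting anything, because your "emptied" bodies are probably rich in DNA. These structures stain weakly with DAPI while reacting strongly with anti-DNA antibody, and in situ hybridization (FISH) finds germline-limited sequences inside them. Your script would call elimination too early with any curve.

Restain spare cells from each time point using an antibody that recognizes double-stranded DNA regardless of sequence, alongside anti-Pdd1p raised in a different species. Segment on Pdd1p, then divide background-subtracted body intensity by background-subtracted nucleoplasm intensity. Report this for both the antibody and DAPI. The supporting evidence is qualitative imaging, so check that your signal disappears with DNase, survives RNase and is absent without the anti-DNA primary.

Don't simply switch to propidium iodide. Nobody knows why DAPI underperforms here, so any replacement needs validating against the antibody.

Add FISH for a repeated eliminated element, hybridizing before immunostaining. You can then fit the fraction of new macronuclei retaining that signal at each temperature. Call the midpoint a half-time for signal loss, since FISH cannot tell you when excision happened.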